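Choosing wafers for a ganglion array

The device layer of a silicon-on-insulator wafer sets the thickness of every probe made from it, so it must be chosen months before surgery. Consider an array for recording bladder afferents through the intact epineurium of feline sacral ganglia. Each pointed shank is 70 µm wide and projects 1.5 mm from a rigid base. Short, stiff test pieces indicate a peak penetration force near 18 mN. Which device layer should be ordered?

A penetration force measured on a ganglion acts at a tip that can move sideways, because the curved sheath lets it skate and the tissue rolls. Even shanks with a severalfold margin calculated for a pinned tip (K = 0.7) can buckle. Size them as fixed-free columns, with K = 2 in t = [12F(KL)²/(π²Ew)]^(1/3). For this force F, length L and width w, with E = 169 GPa, the minimum is about 26 µm, twice the pinned answer. Update the force for that thickness, recalculate, and add a separate safety margin before ordering.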